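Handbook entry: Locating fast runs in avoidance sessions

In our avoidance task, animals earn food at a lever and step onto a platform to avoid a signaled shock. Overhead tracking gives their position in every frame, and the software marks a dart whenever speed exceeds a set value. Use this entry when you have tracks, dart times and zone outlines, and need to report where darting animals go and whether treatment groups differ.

Darts are usually labeled by the zones occupied between onset and offset. That interval omits the slow departure and arrival, so a lever-to-platform trip can be filed as platform activity.

1. Merge fragments of one movement, such as those under 0.8 s apart. Measure counts, speed and duration now, because added track would distort the kinematics.
2. Extend each dart by 1 s on both sides to recover its origin and destination. This step matters most.
3. Label both versions as platform, lever, both or neither. The short version locates the speed, while the long one gives the route.
4. Fit a multilevel multinomial model to each, with group × day effects and animal-specific intercepts and day slopes. Report both sets of predicted probabilities, since a group difference may depend on the window.
5. Record the order of visits, because "both" has no direction.
6. Check the video and repeat with 0.5 s and 2 s, because the best extension is not established.
7. Compare with equally long non-dart windows matched for animal, cue period and starting zone, since longer tracks touch more zones anyway.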